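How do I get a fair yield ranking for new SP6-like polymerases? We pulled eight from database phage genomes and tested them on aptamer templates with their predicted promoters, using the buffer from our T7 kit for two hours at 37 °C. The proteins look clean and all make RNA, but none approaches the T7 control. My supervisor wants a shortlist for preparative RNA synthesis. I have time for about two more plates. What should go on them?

Most people would start by varying magnesium or adding enzyme in the kit buffer. That leaves every well near pH 8, where a polymerase with a tight optimum around 6.5 can appear about two- to sixfold less productive than it is. Even a neutral reaction may recover little of the shortfall.

Use plate one to compare all eight and T7 at pH 6.0, 6.5, 7.5 and 8.0. Whatever you trim, keep 6.5 and 7.5. Make the acidic mixes with 40 mM MES and the others with HEPES, and confirm pH at 37 °C with nucleotides and magnesium included. Acid alters aptamer brightness, so dilute everything into identical neutral dye buffer before measuring.

On plate two, take the stragglers through pH 6 to 9 by half units. Score each enzyme as its top background-corrected reading over T7's top reading. Acid preference is only sparsely documented, so yours may not show it.

Before committing, make RNA of your intended length and compare purified mass multiplied by the fraction that runs full length on a denaturing gel.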